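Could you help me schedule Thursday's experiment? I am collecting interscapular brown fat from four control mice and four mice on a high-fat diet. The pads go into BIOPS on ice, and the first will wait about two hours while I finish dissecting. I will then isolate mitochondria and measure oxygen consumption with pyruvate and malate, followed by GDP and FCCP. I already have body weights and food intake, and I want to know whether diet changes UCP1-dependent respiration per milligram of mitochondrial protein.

Keep the pads in ice-cold BIOPS and carry out your usual isolation.

Cold storage is a problem when the readout is the basal heat of intact fat explants. Hours on ice can roughly halve that output in brown fat, even after rewarming, so such explants should wait in DMEM at 37 °C. You are isolating mitochondria and supplying their substrates yourself. The resting activity of intact cells is no part of your measurement, and cold handling limits damage during isolation.

1. Chill the buffers, homogenizer and rotor. Calibrate the oxygen sensors at your assay temperature.
2. Alternate the diet groups during dissection, and record each collection time.
3. Trim away white fat and muscle, and immerse each pad promptly in cold BIOPS.
4. Rinse, mince and homogenize the tissue in cold isolation buffer. Follow your usual differential centrifugation protocol, removing the fat layer and debris.
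5. Wash the mitochondria with buffer containing fatty-acid-free albumin. Use the same concentration throughout, because residual fatty acids activate UCP1.
6. Measure protein, allowing for any albumin in the buffer. Keep the suspensions on ice and run them promptly, again alternating groups.
7. Add equal amounts of mitochondrial protein to each chamber, supply pyruvate and malate, and record a steady rate.
8. Add GDP until respiration falls no further, then titrate FCCP to the maximum rate. Keep oxygen from becoming limiting.
9. Calculate UCP1-dependent respiration as the rate before GDP minus the rate after GDP, and divide that difference by the milligrams of protein in the chamber.

Average any technical replicates so that each mouse contributes one value. Report the difference between diets with its confidence interval, which may be wide with four mice per group. Your collection plan can go ahead as written.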